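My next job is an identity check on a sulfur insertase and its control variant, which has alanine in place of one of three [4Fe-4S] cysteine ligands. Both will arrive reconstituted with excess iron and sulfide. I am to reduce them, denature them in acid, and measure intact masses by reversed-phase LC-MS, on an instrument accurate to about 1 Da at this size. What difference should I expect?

The obvious concern is whether one residue's change is measurable in a whole protein, but that accuracy is ample.

What catches my eye is a control made by such a slight alteration. Things disabled that lightly often keep working when conditions are generous. This variant could emerge from reconstitution with near-normal absorbance and roughly two-thirds of its activity, probably because the weakened site fills up. If I were testing ligands or certifying it inactive, I would want spectra from before reconstitution, plus double and triple variants.

For retained cluster to mislead me, though, it must contribute to my measurement. Acid denaturation destroys the cluster, and I am only weighing the polypeptide. Full and empty sites will give the same answer.

Changing cysteine to alanine removes one sulfur atom. I will run the standard method and expect the variant to be 32 Da lighter.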